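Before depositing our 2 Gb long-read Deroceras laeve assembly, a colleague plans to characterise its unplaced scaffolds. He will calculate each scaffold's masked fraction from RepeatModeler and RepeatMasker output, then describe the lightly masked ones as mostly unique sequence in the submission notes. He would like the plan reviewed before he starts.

Those descriptions could pass off tandem arrays as unique DNA. In this slug, his pipeline finds hardly any satellites and overlooks most tandem sequence, while Tandem Repeats Finder adds over a quarter of the whole assembly. He should run it separately, for instance on a copy with interspersed repeats replaced by Ns, and keep the settings. For each scaffold, he should merge its hits with RepeatMasker's and divide the covered bases by scaffold length. Approve the submission once the descriptions and overall repeat total use the combined coverage.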